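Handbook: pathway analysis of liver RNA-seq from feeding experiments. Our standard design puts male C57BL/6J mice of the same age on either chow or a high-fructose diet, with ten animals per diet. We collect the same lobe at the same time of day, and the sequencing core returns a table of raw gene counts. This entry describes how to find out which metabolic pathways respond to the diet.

1. Estimate dispersions from raw counts in edgeR. Inbred mice can be so alike that counting noise dominates, giving abundant genes larger scores for the same fold change.
2. Normalize by median of ratios and calculate each gene's signal-to-noise ratio (SNR), the difference in group means divided by the summed standard deviations. Gene-set enrichment analysis (GSEA) uses this score by default.
3. Draw SNR boxplots for bins of 1,000 genes ordered by mean count. This is the deciding step, because spread that keeps widening beyond a few tens of reads indicates bias.
4. If it does, run preranked GSEA on all expressed genes with signed SNR, gene-set permutation and the classic statistic. Shuffling diet labels would erase extreme scores from the null, letting a few abundant genes make a pathway look enriched. The classic statistic uses only ranks.
5. If spread is flat and dispersions mostly exceed 0.1, keep phenotype permutation, which preserves gene correlations.
6. Confirm key preranked hits with camera, since correlated genes inflate their significance.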